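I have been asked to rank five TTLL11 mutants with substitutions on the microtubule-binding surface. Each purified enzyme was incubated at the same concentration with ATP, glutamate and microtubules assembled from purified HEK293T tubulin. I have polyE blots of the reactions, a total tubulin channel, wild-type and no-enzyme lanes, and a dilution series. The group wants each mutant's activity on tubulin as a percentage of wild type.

The substrate here is purified tubulin. Had these been lysates of transfected HEK293T cells, I would need to exclude an unidentified polyE-reactive protein that runs between α- and β-tubulin and stays glutamylated when microtubule binding fails. These reactions contain no lysate to supply it, so I can measure the tubulin region as usual. I will check that the signals lie within the linear range, divide polyE by total tubulin and subtract the no-enzyme ratio. Then I will express each mutant as a percentage of the similarly corrected wild type and rank them.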